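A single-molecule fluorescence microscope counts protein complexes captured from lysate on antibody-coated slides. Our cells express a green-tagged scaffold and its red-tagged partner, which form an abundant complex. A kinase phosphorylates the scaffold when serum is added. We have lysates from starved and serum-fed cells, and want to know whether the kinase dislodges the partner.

Normally one coats the slide with scaffold antibody, but then nearly every spot may be a kinase-free complex. Among N intact complexes, fN carry kinase. If a proportion d of these shed the partner, fdN red spots vanish, a fractional loss of just fd.

Coat with antibody against total kinase instead. The denominator becomes fN, so the loss becomes d. Count red spots per green spot in each condition, subtracting control-IgG background, and measure captured kinase with a third label. Less red per green, with steady green per kinase, indicates altered composition.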